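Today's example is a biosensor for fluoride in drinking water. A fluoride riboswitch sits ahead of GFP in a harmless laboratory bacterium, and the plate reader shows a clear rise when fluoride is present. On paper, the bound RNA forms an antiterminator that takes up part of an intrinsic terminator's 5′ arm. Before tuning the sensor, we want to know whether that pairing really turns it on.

Most people would flip all the shared pairs, moving each base to the opposite side of the terminator stem. The antiterminator loses its partners, the terminator stays complementary, and the cells should go dark. Unfortunately, they may glow constantly. Keeping the pairing, GC content, and U-tract does not guarantee termination. The cause is unsettled, and a favorable folding prediction won't protect you.

So begin by marking the terminator pairs whose 5′ bases also belong to the antiterminator. From the loop end, flip one, then two, then three, and onward. Do likewise from the other end. Don't skip numbers, because one flip may do little while four by the loop may already harm the terminator. The far end may be more forgiving. These numbers have only one terminator behind them, so you must check yours.

Now comes the part that decides whether you can interpret anything. For the wild type and every mutant, build a second reporter with the aptamer gone, including the antiterminator's upstream strand. Here the terminator has no competitor. Disrupting the U-tract won't serve instead, since it cannot explain an unexpectedly bright mutant.

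Read these reporters alongside the intact sensors, with and without fluoride. Take each terminator-only signal, F, the cellular background, B, and the signal from a matched reporter with no terminator, C. Readthrough is (F − B)/(C − B). Retain mutants close to wild type, using replicate noise and the sensor's range as your yardsticks.

Then consider each sensor beside its control. If it is always dim and its terminator is sound, you have support for lost antitermination. If it is bright and its terminator leaks, you damaged the hairpin and haven't refuted the model. If it is bright with a sound terminator, suspect an unplanned fold with upstream sequence.

Rest your conclusion on the smallest locked-off mutants, and confirm that both series agree. Should none qualify, mutate the antiterminator's upstream strand wherever the aptamer allows.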